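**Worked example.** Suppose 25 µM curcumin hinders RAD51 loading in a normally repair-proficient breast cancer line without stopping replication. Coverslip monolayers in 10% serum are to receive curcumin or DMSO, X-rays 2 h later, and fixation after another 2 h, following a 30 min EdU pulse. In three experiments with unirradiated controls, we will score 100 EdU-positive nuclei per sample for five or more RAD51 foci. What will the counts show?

RAD51 foci form mainly in S and G2, so a drug can appear to block loading simply by changing the cell cycle distribution. Scoring EdU-positive nuclei largely removes that problem, and since replication continues, both arms should supply enough labelled cells. Two hours after a typical dose of a few gray is early, but sufficient for foci to appear.

If the counts were wrong despite normal DMSO and unirradiated controls, the likeliest unseen step would be one affecting only curcumin-treated cells. Curcumin fluoresces green, and retained compound could raise the background and hide faint foci. It would have to survive fixation, permeabilisation and repeated washes at a brightness rivalling the antibody signal. Little should remain in nuclei after that processing, and a strong haze would be visible in the unirradiated curcumin sample, so this is unlikely to decide the result.

Working further back, curcumin could decay before acting, giving a false negative. It degrades quickly in neutral buffer, but serum stabilises it considerably, and the exposure lasts only four hours. Some loss is likely, but near-complete loss before irradiation is not. Monolayers also differ from tumours in drug penetration and cell behaviour. That limits extrapolation to tissue, but cannot invalidate a comparison whose question concerns these cultured cells.

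The counts should therefore show fewer RAD51-positive nuclei after curcumin plus X-rays than after DMSO plus X-rays in all three experiments. As a rough illustration, irradiated DMSO samples might have 50 to 80 positive nuclei per 100, against perhaps 5 to 20 without irradiation, reflecting spontaneous S-phase foci. Unirradiated curcumin samples should be similarly low or lower. Irradiated curcumin samples should fall towards that baseline, by an amount depending on the X-ray dose and the completeness of inhibition, consistent with impaired RAD51 loading in replicating cells.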